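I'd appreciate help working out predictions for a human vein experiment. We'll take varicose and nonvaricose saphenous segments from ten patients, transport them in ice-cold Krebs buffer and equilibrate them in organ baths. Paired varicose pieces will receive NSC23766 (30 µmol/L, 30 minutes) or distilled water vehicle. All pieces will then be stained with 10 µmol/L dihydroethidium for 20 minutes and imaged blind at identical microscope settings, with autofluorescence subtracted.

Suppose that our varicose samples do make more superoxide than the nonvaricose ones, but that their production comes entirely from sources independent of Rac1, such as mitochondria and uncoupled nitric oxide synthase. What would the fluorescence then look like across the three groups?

Let's draw three bars: nonvaricose, varicose with vehicle, and varicose with NSC23766. Dihydroethidium reports oxidation without identifying the source, so extra superoxide from mitochondria or uncoupled nitric oxide synthase raises the second bar above the first. The inhibitor blocks Rac1 activation, and we have stipulated that none of the production needs Rac1. The third bar can therefore fall only through some other action.

Could the compound compete with the probe for oxidants? At 30 µmol/L against 10 µmol/L, it would need a rate constant of roughly the same order as the probe's to take a substantial share. It has no obvious fast superoxide-scavenging group, and tissue superoxide dismutase is already a far stronger competitor. A noticeable fall by this route is unlikely, and a cell-free xanthine/xanthine oxidase test could check it if one appeared.

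We should also consider that NSC23766 can antagonize muscarinic receptors. That would matter if we were stimulating the endothelium with acetylcholine, but these pieces are unstimulated, so there should be little receptor activity to block.

We therefore expect low fluorescence in nonvaricose vein and higher, approximately equal fluorescence in both varicose groups. The paired ratio of inhibitor to vehicle should sit near one, with no return toward the nonvaricose level. Because red fluorescence includes oxidation products that are not specific to superoxide, the size of the elevation will be only semiquantitative, but the ordering should hold.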